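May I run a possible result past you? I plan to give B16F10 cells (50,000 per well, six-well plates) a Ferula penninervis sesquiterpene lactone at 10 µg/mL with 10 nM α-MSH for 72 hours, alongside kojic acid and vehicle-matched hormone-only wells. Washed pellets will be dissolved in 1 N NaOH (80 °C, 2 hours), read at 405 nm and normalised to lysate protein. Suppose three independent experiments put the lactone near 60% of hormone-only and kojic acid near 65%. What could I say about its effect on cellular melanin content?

You could say that the lactone, at 10 µg/mL for 72 hours, lowered melanin content per unit of cellular protein by about 40% in α-MSH-stimulated B16F10 cells. Kojic acid lowered it by about 35%, so your positive control worked and the two effects were similar at the concentrations tested.

My first thought with a sesquiterpene lactone is whether you'd simply have fewer cells, since these compounds can slow growth or kill cells over three days. That would certainly lower the raw absorbance at 405 nm. But you're dividing by lysate protein. If a well had 40% fewer cells, each as pigmented as before, melanin and protein would fall together and the ratio would stay near 100%. Washing also removes most of the floating cells and debris from both measurements.

For cell number to mislead you after that correction, the remaining cells would need roughly two-thirds more protein each with no change in their melanin. That is a large shift, and nothing you've described suggests it. Reduced crowding or slower division isn't a convincing explanation either, as slower division tends to let pigment accumulate in each cell. So I wouldn't put this result down to cell loss, and the protein readings you're already collecting will show how much cell mass each treatment left.

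The rest of the comparison is sound. The vehicle is matched, all the compared wells receive hormone, and hot NaOH dissolves the pigment for reading. Give the mean and spread of the three independent experiments, and don't rank the lactone above kojic acid on a five-point difference. A fair sentence would be: "The lactone reduced protein-normalised cellular melanin to approximately 60% of the α-MSH control, compared with approximately 65% for kojic acid."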